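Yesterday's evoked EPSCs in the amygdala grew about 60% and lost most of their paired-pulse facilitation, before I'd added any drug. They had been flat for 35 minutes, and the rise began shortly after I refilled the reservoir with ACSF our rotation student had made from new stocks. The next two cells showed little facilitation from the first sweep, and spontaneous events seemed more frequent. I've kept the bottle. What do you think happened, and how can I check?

My best bet is that the new ACSF has too much calcium or too little magnesium. Either raises release probability, giving larger EPSCs, less facilitation and more spontaneous events, with later cells affected from the start.

Look for omitted magnesium, swapped stock volumes or the wrong hydrate. Weighing anhydrous calcium chloride as the dihydrate gives about a third too much, while weighing magnesium chloride hexahydrate as anhydrous gives roughly half what you need. Excess potassium is less likely, and would have shifted the holding current inward.

- Go through the weights, volumes and actual jars with the student, which may settle it in ten minutes.
- Have the saved ACSF analysed for calcium, magnesium and potassium alongside a good batch, if a clinical or veterinary lab can help. Check osmolarity and pH after bubbling too, although normal values won't exclude a divalent error.
- Record a baseline in trusted ACSF, wash in the suspect batch for 10 to 15 minutes, then wash out, tracking amplitude, paired-pulse ratio and series resistance. A reversible change confirms that the solution is responsible.

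Test soon, because calcium can precipitate as stored ACSF loses carbon dioxide. If the result is unclear, remake all the new stocks anyway. Exclude everything recorded after the refill, and warn anyone sharing those stocks. Your first 35 minutes should still be usable.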